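In aqueous batch precipitation polymerization of N-vinylcaprolactam (VCL), short-spacer pyrazole methacrylamide comonomers make up more of the particles than of the feed. Batch means that all monomers are present from the start, and the spacer links the pyrazoles to the polymerizable group. The excess grows with loading and pyrazole number, reaching about twice the intended content and, in the worst cases at 15 mol% feed, pure comonomer. Assuming that these microgels match their feed, with a temperature-responsive poly(VCL) shell around a comonomer core, therefore misleads. VCL-free particles do not shrink on heating, yet they are still spheres with a narrow size distribution.

One possible explanation is that pyrazoles near the backbone make growing chains too hydrophobic for VCL to join. Alternatively, the methacrylamide group may copolymerize poorly with VCL regardless of spacer length.

Feed is a good estimate of composition for the long-spacer, amine-containing bis(pyrazolyl) methacrylates BPMA-L and BPMA-LP at 5–15 mol%. Whether enrichment extends to long-spacer methacrylamides, short-spacer methacrylates, other hydrophobic comonomers or related main monomers such as N-vinylpyrrolidone isn't established, so measure composition there too.

For a quick screen, compare hydrodynamic radii at 20 and 50 °C by light scattering. An unchanged radius points to complete VCL exclusion, but partly enriched particles still respond. To detect enrichment, check one preparation at your highest feed:

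1. Dialyze, dry and weigh a sample. Record its proton NMR spectrum in deuterated chloroform with a known amount of benzyl benzoate as the standard.
2. Look for poly(VCL) signals, whose absence indicates exclusion, and integrate a comonomer peak that overlaps nothing else.
3. Calculate comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), where I is the integral and H its proton count.
4. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M. The comonomer fraction is n/(n + v).

If composition matches feed, keep the recipe. If it is enriched and you can change monomers, switch to BPMA-L. Its hydroxyl-bearing counterpart, BPMA-LP, also matches its feed, but its particles tend to clump on heating.

If you need the short-spacer methacrylamide, add it 3 minutes after initiation. This reduces enrichment without eliminating it, gives larger particles and is designed to place comonomer at the periphery. If you need batch addition, lower the feed toward 5 mol%, which reduces the excess but does not remove it. After either change, measure composition again and use that value in place of the feed.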